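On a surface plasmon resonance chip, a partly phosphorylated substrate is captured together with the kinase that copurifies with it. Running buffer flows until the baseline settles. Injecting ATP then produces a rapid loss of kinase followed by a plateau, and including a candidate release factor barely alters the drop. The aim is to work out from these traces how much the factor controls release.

Phosphotransfer leaves ADP bound, but flowing buffer can remove it. Suppose a fraction P keeps ADP and resists release, while the emptied remainder admits ATP and departs with rate constant k. Retention is then F(t) = P + (1 − P)exp(−kt). A factor that accelerates ADP departure acts only on P, so washing hides its effect.

Therefore, raise P first. Flow 10 µM ADP with 10 mM MgCl₂, lengthening exposure until ATP-only release stops falling. Keeping ADP present, inject 100 µM ATP with and without factor. Occupancy remains inferred until measured directly.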